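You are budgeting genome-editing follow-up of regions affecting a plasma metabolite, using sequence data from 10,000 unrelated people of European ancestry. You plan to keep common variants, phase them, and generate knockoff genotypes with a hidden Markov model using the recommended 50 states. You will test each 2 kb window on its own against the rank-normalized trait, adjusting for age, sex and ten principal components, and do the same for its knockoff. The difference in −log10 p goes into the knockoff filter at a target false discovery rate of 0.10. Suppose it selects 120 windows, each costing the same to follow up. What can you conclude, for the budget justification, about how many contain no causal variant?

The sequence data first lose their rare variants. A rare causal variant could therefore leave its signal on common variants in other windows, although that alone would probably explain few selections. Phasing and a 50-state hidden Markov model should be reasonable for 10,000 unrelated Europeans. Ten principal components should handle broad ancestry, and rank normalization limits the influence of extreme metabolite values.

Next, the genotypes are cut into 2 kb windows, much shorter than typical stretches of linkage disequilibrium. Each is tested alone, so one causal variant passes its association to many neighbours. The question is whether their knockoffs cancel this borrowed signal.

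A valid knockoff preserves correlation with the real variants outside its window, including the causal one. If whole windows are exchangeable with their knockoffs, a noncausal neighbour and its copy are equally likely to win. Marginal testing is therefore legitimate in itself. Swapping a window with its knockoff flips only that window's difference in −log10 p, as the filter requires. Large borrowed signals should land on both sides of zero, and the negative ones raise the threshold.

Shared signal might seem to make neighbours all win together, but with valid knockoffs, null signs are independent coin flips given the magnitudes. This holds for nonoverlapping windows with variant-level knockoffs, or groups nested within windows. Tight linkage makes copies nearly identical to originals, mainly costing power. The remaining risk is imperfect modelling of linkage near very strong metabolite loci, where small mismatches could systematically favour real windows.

Would anything in this pipeline catch such a mismatch? The filter estimates its errors from the windows where the knockoff wins. If the fitted model makes copies that track a causal neighbour slightly less well than the real windows do, empty windows gain positive scores while the negative scores that should expose them become scarcer. Testing each window alone leaves the neighbour's whole effect available to be borrowed, and metabolites often have very strong loci. One such locus could add many empty windows without raising the threshold.

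A fitted 50-state model is only an approximation, for common variants too, so I cannot assume the balance holds. That establishes a risk. Whether it is large for these genotypes cannot be worked out from the settings or the count of 120, and has to be measured.

I would write that ten percent is a nominal target and that the number without a causal variant may be well above twelve. Before fixing the allowance, I would simulate a few hundred traits with known causal variants on the real genotypes, run this same generator and score, and budget from the average fraction of selected windows that are empty. I am confident that twelve is not a dependable estimate, but cannot give the size of any excess.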